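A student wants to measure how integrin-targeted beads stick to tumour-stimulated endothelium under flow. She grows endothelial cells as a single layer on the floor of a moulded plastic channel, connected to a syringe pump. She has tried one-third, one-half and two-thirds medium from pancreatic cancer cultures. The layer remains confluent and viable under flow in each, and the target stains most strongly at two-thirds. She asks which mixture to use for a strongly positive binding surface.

Question 1. What would a hasty recommendation of one-third get wrong?

It would sacrifice target signal to prevent a failure that her device does not have. The mention of endothelium, tumour medium and flow can prompt that advice before anyone asks what forms the flow path.

Question 2. When does a high fraction cause trouble, and what differs here?

Trouble arises when endothelial cells and fibroblasts build their own vessels in fibrin and those vessels must conduct fluid about a week later. With half or more conditioned medium, they take on extreme shapes and may stop conducting, even as marker expression climbs. About one-third is then the sensible starting point. Her passage is made of plastic, so it stays open without any help from the cells.

Question 3. How should she proceed?

She should choose in the ordinary way, by target expression in a healthy, intact layer, which points to two-thirds. She can then count bound beads at a fixed shear stress, using untargeted beads and channels given matched cell-free medium as controls.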